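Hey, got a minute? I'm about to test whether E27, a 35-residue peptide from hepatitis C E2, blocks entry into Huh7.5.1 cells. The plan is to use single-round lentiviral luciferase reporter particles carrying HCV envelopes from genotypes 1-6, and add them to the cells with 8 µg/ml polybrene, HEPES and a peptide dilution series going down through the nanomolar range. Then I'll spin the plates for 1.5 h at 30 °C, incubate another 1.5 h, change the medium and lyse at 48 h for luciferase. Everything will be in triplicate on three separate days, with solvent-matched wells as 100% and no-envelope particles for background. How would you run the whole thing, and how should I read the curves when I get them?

Let's first check whether the peptide could run out. At 1 nM, 100 µl holds about 6 × 10^10 molecules. Roughly 10^8 particles with tens of envelope proteins each offer a few billion sites, so depletion by virus should be small at 1 nM and negligible above 10 nM. Plastic could take more, since that well contains only about 0.4 ng of peptide. Low-binding tubes and fresh dilutions in serum-containing medium should keep that loss modest.

Next comes timing. Spinning speeds attachment, but HCV entry takes roughly an hour or more at 37 °C and is slower at 30 °C. Some bound particles could therefore enter after you remove the peptide. If a fifth escaped a reversible block, inhibition would plateau near 80%. That could make the curve shallower at the bottom, but is unlikely to hide real activity.

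Finally, luciferase also falls if the peptide harms cells or lentiviral particles. That is unlikely after three hours at nanomolar concentrations, but no-envelope wells cannot reveal it, so include VSV-G particles and a viability plate.

I'd run it essentially as planned. Titrate each envelope to a signal in the linear range, ideally at least tenfold above background. Use threefold dilutions from a few micromolar to about 0.1 nM at constant solvent, prewarm the centrifuge, and do the second incubation at 37 °C. Subtract background, normalise to each envelope's own solvent wells, and fit a four-parameter curve for each day. A dose-dependent fall with flat VSV-G and viability curves means inhibition of HCV envelope-mediated entry, though it won't identify the step. Report the IC50 under these conditions and maximal inhibition for each isolate, treating twofold differences cautiously. If a curve levels off above background, repeat with peptide in the replacement medium before calling it partial resistance.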